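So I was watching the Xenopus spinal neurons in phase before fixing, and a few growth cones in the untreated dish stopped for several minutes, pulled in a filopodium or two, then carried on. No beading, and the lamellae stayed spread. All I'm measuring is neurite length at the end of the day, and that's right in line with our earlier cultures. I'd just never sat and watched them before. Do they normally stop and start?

Yes, they normally stop and start. Healthy Xenopus spinal growth cones often pause for several minutes, and filopodia extend and retract constantly as they sample the substrate. Spread lamellae, smooth neurites and resumed growth are just what you want to see.

Your end-of-day lengths already average over those pauses, and they match your earlier cultures, so go ahead and fix and measure as planned.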